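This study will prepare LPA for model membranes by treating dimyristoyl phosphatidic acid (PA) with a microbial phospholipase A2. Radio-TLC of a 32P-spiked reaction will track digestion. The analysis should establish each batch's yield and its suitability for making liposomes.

Yield will come from phosphate assay of isolated LPA, since PA loss could overstate it. Bee venom digests of fluorescent, ether-linked PA can contain apparent monoglyceride, which 32P cannot reveal. Our system being untested, unlabelled incubations with and without enzyme will be chromatographed in hexane/diethyl ether/acetic acid (60:40:1) and primuline-stained. A monoglyceride standard at the lowest consequential load must appear clear of the origin. Monoglyceride in both extracts will prompt a substrate and handling review, and in the digest alone, LPA purification. If neither contains it, liposome preparation will proceed.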